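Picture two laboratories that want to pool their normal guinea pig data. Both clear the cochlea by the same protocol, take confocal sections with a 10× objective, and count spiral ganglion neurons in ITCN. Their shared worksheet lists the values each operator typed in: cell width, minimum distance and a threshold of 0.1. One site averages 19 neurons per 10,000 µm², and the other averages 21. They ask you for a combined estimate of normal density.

The usual approach is to take both sets of counts at face value, and its weakness is that the name ITCN covers two different programs. The Santa Barbara release lets you choose a threshold. The official ImageJ download reportedly stays at zero, where you should expect roughly eight detections for every five neurons counted by eye. Mix those outputs and a software difference looks like biology.

Now look at the worksheet. Both operators typed in 0.1, so both had the adjustable release and used the recommended value. The weakness does not touch these data, and face value is the right reading. You may have heard of multiplying by 0.63, but that belongs only to counts made at zero.

So go ahead and pool. Divide each count by its area in square micrometres, multiply by 10,000, and work out one mean per animal. Estimate the overall mean and its uncertainty, allowing for site. Keep the customary blind hand check of areas from each turn, and tell your readers which release and threshold were used.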